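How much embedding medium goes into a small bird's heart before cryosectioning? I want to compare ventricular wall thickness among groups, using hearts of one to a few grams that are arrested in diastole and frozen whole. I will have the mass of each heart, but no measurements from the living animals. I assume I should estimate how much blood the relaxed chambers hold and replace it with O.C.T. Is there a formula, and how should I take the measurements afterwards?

There is a formula, but you want only about a third of what the relaxed chambers hold. The right ventricle has a thin wall that can rupture during freezing with as little as one stroke volume inside. The likely reason is that O.C.T., being mostly water, expands just when the freezing muscle stops being stretchy. A heart can look perfect on the bench and turn out to be split in the cryostat. Your aim is simply to keep the cavities recognizable.

1. Work out predicted stroke volume from heart mass M in grams, using 0.175 × M^1.05 mL.
2. **Inject half of that into each ventricle.** You will need about 0.09 mL for a 1 g heart or 0.18 mL for a 2 g heart. If you overshoot, pull the extra back out before freezing.
3. Rehearse on a few hearts you can afford to lose. Freeze them, cut them, and examine the right free wall for splits and escaped medium. Use less if it tears. If the cavities cave in, rule out leakage before using more. Then stick to one fraction for every group.
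4. Line up the long axis before you freeze, because a diagonal cut makes walls look thicker.
5. Advance transversely 500 micrometres at a time, taking calibrated pictures of the specimen while it is still on the holder.
6. Find the last two consecutive levels, heading toward the apex, where you can see the muscular right atrioventricular valve. At both levels, average ten well-spaced measurements of each free wall. Leave out any torn heart.
7. Correct for size by dividing thickness by 2 × √(A/π), with A being the area of the whole section.

One half is a working rule that has not been optimized, so repeat the rehearsal whenever you change species, heart size or freezing method. Report your values as standardized comparisons, because they may differ from end-diastolic thickness in the animal.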